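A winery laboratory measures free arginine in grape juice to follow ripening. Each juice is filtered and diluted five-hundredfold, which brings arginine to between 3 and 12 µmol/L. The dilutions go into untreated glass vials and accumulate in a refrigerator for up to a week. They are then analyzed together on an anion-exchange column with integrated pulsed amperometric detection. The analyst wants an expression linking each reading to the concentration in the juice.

First measure what pure water reads in those vials, both fresh and after the longest refrigeration. The need follows from how the peak forms. Arginine is scarcely retained, so the detector sums it with an early peak arising from unwashed glass. Let C be the true concentration in the vial and b(t) the water's apparent arginine after time t.

Against clean standards, the reading is approximately C + b(t). Fresh standards in glass can cancel at most b(0), leaving b(t) − b(0). Multiplying by the dilution factor D gives DC + Db(t) in the clean case, so the relative error is b(t)/C. Holding this below 5% requires C > 20b(t).

As a tentative guide from scant data, b rises from about 0.5 to 2.5 µmol/L in a week. The oldest juices would then gain over 1 mmol/L, flattening any rise during ripening. A correction for adsorption would make this worse.

Use polypropylene throughout and confirm it with the same blanks. Other juice components may also elute early, so check the peak by an independent separation.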